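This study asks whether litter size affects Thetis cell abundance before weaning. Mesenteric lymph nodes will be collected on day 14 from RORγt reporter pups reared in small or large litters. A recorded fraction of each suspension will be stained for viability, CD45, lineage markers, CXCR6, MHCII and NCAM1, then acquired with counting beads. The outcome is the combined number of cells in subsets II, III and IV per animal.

A RORγt gate causes a serious undercount when the target is total subset I (TC I). Those cells express so little RORγt that nearly half can be reporter-negative at this age and site, and they must be counted as lineage-negative, MHCII-high, NCAM1+ cells whatever their signal. Our outcome includes only TC II–IV, which express more RORγt. We will therefore use the conventional reporter gate.

1. We will select live, single CD45+ cells.
2. We will remove other lineages by excluding events positive for TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, together with Siglec-F-high events.
3. We will retain CXCR6− cells, which removes lymphoid tissue inducer cells that also express RORγt.
4. We will gate reporter-positive, MHCII+ cells as Thetis cells. An age-matched mouse without the reporter will define background fluorescence.
5. We will set aside NCAM1+ TC I, using a fluorescence-minus-one control to place the boundary, and count the remainder as TC II–IV.
6. We will calculate cells per animal as gated events × (beads added ÷ beads acquired) ÷ fraction of the suspension stained.

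The same gates will be applied to both groups by an analyst who does not know the litter assignments. Every pup's count will be plotted. Because littermates share a mother and a rearing condition, the comparison will use litter means, and the difference between groups will be given with a confidence interval.

The NCAM1+ cells set aside in step 5 do not contribute to the outcome. If they appear in a gating figure, they will be labelled RORγt+ TC I.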